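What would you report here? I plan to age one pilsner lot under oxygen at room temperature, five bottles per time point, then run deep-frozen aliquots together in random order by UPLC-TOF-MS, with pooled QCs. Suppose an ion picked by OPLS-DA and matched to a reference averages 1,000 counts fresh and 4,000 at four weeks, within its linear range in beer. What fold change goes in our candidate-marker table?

Your marker molecule accumulates in the bottle for four weeks, is frozen, and then thaws and waits in the autosampler. Its counterpart in fresh beer spends those extra weeks in the freezer, so I first wondered whether both still represent the moment of sampling. Deep freezing slows the relevant chemistry enormously. To manufacture your result, storage would have to destroy three quarters of the compound in the frozen fresh samples while sparing it in beer at room temperature, which is very unlikely. Any formation after thawing gets only hours, against four weeks of ageing, and affects both groups.

Could instrument or batch variation rival the change? All your bottles come from one lot, and the aliquots run together in random order, so drift should be spread across the ages. Within-run variation for a well-behaved ion is roughly 10 to 20%, far short of a 300% increase, and your pooled QCs would reveal anything much larger. The five bottles per time point will show how evenly the beer aged.

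Finally, the molecule enters the ion source alongside other beer components, which may themselves have changed with age and could alter its ionisation. However, the bulk matrix is still the same pilsner, and suppression would have to ease fourfold at that retention time to explain the rise. A modest shift is conceivable, but one that large is unlikely. Both readings also lie within the linear range in beer, so saturation is not compressing the ratio.

I would enter a 4.0-fold increase at four weeks relative to fresh, or a log2 fold change of 2, with an interval calculated from the bottles. Label it as the ratio of mean ion intensities for a reference-matched candidate marker of room-temperature ageing under oxygen.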